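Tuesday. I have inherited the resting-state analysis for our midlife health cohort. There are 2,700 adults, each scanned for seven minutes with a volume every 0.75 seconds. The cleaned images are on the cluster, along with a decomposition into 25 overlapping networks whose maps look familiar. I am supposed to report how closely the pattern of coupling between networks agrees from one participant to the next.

My instinct is that fewer edges should be easier to estimate. But each broad network gets just one time course, which may capture half its variance at best. Blending distinct signals probably creates false edges, and I could mistake those for individual differences.

I'll smooth to about 5 mm FWHM and run stochastic PROFUMO at 25, 100 and 150 modes. The larger fits should retain the broad networks, add their subcomponents, and give sparser matrices that agree far better.

First I must count the real, non-empty modes, for the group and for individuals. Classic PROFUMO can leave only about 40, and the stochastic version is no guarantee. I'll also skip subject-level SVD reduction and check that cortex and subcortex are equally smooth.

Then I'll take partial correlations among all valid modes (Tikhonov parameter 0.01), apply atanh, and correlate upper triangles between participants.

Agreement could partly reflect shrinkage toward the group prior, and how much is unsettled. I'll re-extract time courses by regression without that prior, recompute agreement, and see whether split halves still identify people.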